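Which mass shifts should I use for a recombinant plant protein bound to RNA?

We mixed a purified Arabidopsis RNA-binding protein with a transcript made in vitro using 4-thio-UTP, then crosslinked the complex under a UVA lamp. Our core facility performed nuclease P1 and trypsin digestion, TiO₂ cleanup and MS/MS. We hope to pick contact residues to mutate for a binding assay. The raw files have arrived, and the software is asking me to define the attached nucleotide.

Define it twice, as labile modifications of +306.0253 Da (4-thio-UMP − H₂S) and +385.9916 Da (4-thio-UMP − H₂S + HPO₃). The latter is easily overlooked because P1 generates monophosphates, but it can top the adduct counts after TiO₂, so skipping it could cost you your best candidates. Its resistance to protein phosphatase indicates that the nucleotide holds both phosphates.

Its abundance is documented only narrowly, in yeast, so compare the match totals for your reconstituted complex. Before ordering mutants, confirm each contact from its fragment ions.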